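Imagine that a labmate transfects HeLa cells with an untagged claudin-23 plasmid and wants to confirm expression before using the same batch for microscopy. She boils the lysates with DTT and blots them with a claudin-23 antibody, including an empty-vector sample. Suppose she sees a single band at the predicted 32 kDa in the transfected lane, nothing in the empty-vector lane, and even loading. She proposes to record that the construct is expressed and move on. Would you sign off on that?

Yes, her reading is sound. The protein she wants to detect comes from the plasmid she put into HeLa cells, and claudin-23 expressed that way runs as a single band at 32 kDa. Her band has the expected size and appears only when the claudin-23 insert is present. With even loading, the blank empty-vector lane ties the signal to the construct.

Band position becomes a problem when someone takes a transfected sample like hers as a guide to the protein that an epithelial cell makes from its own gene. An endogenous claudin can run much higher, so that job requires viewing the whole lane and finding the band that falls with knockdown. She is making no claim about endogenous protein. The transfected cells are themselves the subject of her experiment, and her blot answers the question she asked.

She should save the image with the antibody and sample preparation details, record that claudin-23 is expressed at 32 kDa in this batch, and go on to the microscopy.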